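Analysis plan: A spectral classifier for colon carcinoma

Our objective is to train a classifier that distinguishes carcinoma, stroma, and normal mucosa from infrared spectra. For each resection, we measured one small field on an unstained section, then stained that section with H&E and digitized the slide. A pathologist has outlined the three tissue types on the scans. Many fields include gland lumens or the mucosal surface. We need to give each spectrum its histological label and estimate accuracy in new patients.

Every training label depends on where its field is placed, so we will settle registration before fitting the classifier.

We will place fields by restricted mutual information (RMI). Plain mutual information (MI) ignores the meaning of labels and gives credit when tissue consistently falls on glass. Because true agreement between spectra and stain can be weak, a partly empty window may win and supply the wrong annotations. A background class alone does not prevent this.

First, we will mark background as class 0 in each modality. Infrared masks will come from thresholding integrated absorbance before scattering correction, which would make blank pixels resemble tissue. Stain masks will comprise pixels that are near white once the estimated glass color is subtracted in optical density space.

Second, we will bring the images to a common pixel size and divide the foreground by k-means into eight spectral and ten stain clusters.

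Third, we will select the placement that maximizes

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

MI is calculated from the full joint label table, including class 0. The quantities m and b are the pixel fractions that are background in exactly one image and in both, respectively. We will use base 2 throughout, set α = 0.25, and omit the final term when b = 0. Pairings among tissue clusters remain unconstrained.

To include rotation affordably, we will begin on a coarse transformation grid, spaced according to each field's self-registration peak widths, and successively halve the spacing near good scores without altering the images.

Fourth, we will accept a placement only if glands coincide in the overlay, m is small, and the site persists across cluster counts and α values of 0.2 to 0.4. Fields with lumens but no reliable spectral mask will receive manual review, as the penalty then only steers away from glass. Warped sections will be set aside because the method is untested for them.

Finally, we will transfer annotations to accepted foreground pixels, train the classifier, and evaluate it with whole patients held out.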